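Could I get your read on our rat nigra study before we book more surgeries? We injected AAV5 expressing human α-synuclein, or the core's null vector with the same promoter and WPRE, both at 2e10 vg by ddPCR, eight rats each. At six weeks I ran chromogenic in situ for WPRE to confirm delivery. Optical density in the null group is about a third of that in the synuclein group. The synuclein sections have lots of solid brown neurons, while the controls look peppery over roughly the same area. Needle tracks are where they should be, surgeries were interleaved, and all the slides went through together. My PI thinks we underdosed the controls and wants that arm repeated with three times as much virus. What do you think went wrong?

Probably nothing went wrong with dosing. Null vectors tend to give weaker, peppery WPRE signal while coding transcripts fill the cell, probably because RNA without an open reading frame stays nuclear or decays faster. Matching titres and spread suggest comparable delivery.

Before booking surgeries, get the core's vector map and compare the fraction of nigra containing labelled cells across serial sections, using a threshold that catches single dots. RNase and DNase treatments on adjacent sections will show whether some dots are vector DNA. For quantitative evidence, run WPRE ddPCR on nigral DNA, normalised to a host gene. Spare fixed sections may do, but neuron loss can lower the synuclein group's copies, so tissue taken before degeneration is better.

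If coverage matches, keep your controls. If their coverage or genome copies are lower, retitre both stocks together and repeat at a matched dose. Tripling the virus could itself cause gliosis or damage dopamine neurons and mask your synuclein effect.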